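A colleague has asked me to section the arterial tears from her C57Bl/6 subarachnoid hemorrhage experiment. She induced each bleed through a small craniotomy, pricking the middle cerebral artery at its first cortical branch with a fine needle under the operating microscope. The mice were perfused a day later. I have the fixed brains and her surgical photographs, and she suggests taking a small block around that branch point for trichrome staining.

I will take the block she suggests, using her photographs to center it. The puncture site becomes uncertain when a filament is pushed unseen up the internal carotid. In C57Bl/6 mice, it usually seems to exit near the sharp bend just inside the skull, so collection then has to start at the carotid canal. Here she punctured the artery from outside while watching, and nothing traveled through that bend. I can section the branch point serially as usual and confirm a breach with intact vessel on both sides.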